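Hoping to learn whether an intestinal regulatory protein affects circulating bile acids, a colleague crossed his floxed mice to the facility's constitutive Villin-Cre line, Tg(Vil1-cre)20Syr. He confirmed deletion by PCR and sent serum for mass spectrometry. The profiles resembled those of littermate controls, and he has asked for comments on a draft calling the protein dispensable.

Taking the available driver and confirming by PCR is routine, but it overlooks surviving normal crypts, which may sustain bile acid handling. This line leaves substantial LSD1-positive patches in floxed Lsd1 mice, apparently hiding the poor growth and diarrhea that follow complete deletion with JAX 021504.

Outcomes differ across laboratories, so he should check his own knockouts by staining every intestinal segment and counting the proportion of crypts retaining protein. If patches recur, he should move to JAX 021504 and confirm near-zero escape before breeding another cohort. Until then, "dispensable" is unsupported.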